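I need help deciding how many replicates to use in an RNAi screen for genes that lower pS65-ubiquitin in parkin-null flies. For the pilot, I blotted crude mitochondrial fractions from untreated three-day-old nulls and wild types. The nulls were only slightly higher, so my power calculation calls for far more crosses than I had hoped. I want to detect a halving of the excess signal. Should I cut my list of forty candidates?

Keep the list until you have repeated the pilot on whole-fly lysates, because your small effect probably comes from the preparation. The mitochondria bearing this mark in nulls are bloated and disrupted, and enrichment appears to leave them behind. Where they go is unsettled, but extra replicates cannot recover them. A knockdown that alters mitochondrial shape might also change recovery and look like a hit.

1. For each replicate, bead-beat 15 age-matched males directly in 180 µL of cold RIPA with protease and phosphatase inhibitors. Give the detergent 10 minutes on ice before centrifuging.
2. Spin at 21,000 × g for 5 minutes, then respin the supernatant for 10 minutes.
3. Blot 30 µg, correct for total protein, and include a Pink1 null to identify background bands.
4. Set your target difference, d, to half the new gap between parkin null and wild type. With s as the standard deviation among parkin-null replicates, you need roughly 16s²/d² replicates per group for 80% power at a two-sided 5% threshold, before allowing for multiple testing.

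Expect a much wider gap, and use the same extraction throughout the screen.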